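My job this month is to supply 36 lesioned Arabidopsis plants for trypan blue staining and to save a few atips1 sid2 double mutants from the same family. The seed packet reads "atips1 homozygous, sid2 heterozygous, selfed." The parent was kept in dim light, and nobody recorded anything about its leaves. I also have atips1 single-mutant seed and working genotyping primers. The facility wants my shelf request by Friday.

What catches my eye is that half this family will be sid2 heterozygotes, and nobody here has seen that genotype under inducing light. It is tempting to count them as lesioned because sid2 is normally recessive. But in atips1, one defective copy can be enough to prevent lesions. If I grew 48 plants expecting 36, I could end up with about 12.

First I need the heterozygote's phenotype. I will genotype a small early batch and induce the heterozygotes beside atips1 single mutants. If only the controls develop lesions, I should suspect dominant suppression. The evidence for it comes from a single allele combination, so I want to see it with our seed and lamps.

That won't be finished by Friday, so I need a cautious estimate. The lesioned fraction is p = a/4 + b/2 + c/4, with a, b and c being the lesion frequencies for zero, one and two sid2 alleles. Fully recessive suppression gives 0.75, and fully dominant suppression gives 0.25. I will use 0.25.

To be about 97.5% sure of my target, I need N plants such that Np − 2√(Np(1−p)) reaches 36. With N = 192, that is 48 − 12 = 36. Allowing for 90% germination, I will sow about 215 seeds.

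The main batch gets its own single-mutant controls, with identical light, day length and age at induction. Late induction reduces lesions and would muddy the ratio. I will test the counts against both 3:1 and 1:3. If the controls are reliably lesioned, I won't write off surplus clean plants as escapes.

Last, I will genotype both classes. Lesioned plants should have two working SID2 copies. Only a third of the clean ones should be double mutants, and the others would throw lesioned offspring, so I will save seed only from PCR-confirmed homozygotes.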